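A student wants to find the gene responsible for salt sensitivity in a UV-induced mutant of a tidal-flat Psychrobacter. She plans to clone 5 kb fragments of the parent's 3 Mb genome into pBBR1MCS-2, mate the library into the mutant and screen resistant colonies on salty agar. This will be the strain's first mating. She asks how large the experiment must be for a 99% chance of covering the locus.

**1. How many clones are needed, and what does that estimate assume?**

The usual formula gives N = ln(0.01)/ln(1 − 5/3000), or about 2,800 independent clones, with more needed to capture a whole gene. These clones must be established in the mutant. Because pBBR1MCS-2 can fail to replicate in Psychrobacter, a complete library in E. coli could provide no coverage at all, however large the mating.

**2. What should she do before building the library?**

She should choose a mobilizable shuttle bearing a native Psychrobacter replicon and mate it, without inserts, into the mutant. She should then recover intact plasmid from purified colonies and measure retention over an unselected period as long as the screen. Dividing the required clone number by the measured transconjugants per recipient estimates the minimum number of recipients.

**3. Could her original vector still be suitable?**

Yes. Outcomes vary between laboratories for unknown reasons, and it permits complementation in at least one strain. She can check by running it empty beside the shuttle and holding it to the same tests.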